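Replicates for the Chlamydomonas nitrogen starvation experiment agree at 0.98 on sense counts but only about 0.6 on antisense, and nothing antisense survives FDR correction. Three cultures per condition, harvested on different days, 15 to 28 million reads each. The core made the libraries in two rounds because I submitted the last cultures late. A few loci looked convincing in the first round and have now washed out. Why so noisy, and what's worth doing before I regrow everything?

I suspect strand specificity differs between the two library rounds, on top of ordinary low-count noise. Even 1% leakage from sense transcripts can swamp real antisense while leaving sense correlations excellent.

For each library, measure the wrong-strand fraction of spliced reads at highly expressed genes, and colour an antisense PCA by round. Ask the core whether the kit, RNA selection, PCR cycles or actinomycin D use changed. If your early hits mirror sense exons and splice junctions, they're probably artefacts.

Then split one library's reads randomly in half. If the halves also agree at only about 0.6, counts are limiting, and resequencing will help provided duplication is low. If strandedness and depth look fine, suspect harvest day, particularly time in the light cycle.

Reanalyse loci with at least 10 to 20 antisense reads in three samples, clearly above leakage, with round in the model. That requires both conditions to be represented within a round. Test the best few by strand-specific RT-qPCR.

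If the rounds differ, remake all six libraries together from leftover DNase-treated RNA. I'd regrow only if that RNA is gone or culture variation dominates, using five or six cultures, each split into starved and replete halves and harvested at the same time of day.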